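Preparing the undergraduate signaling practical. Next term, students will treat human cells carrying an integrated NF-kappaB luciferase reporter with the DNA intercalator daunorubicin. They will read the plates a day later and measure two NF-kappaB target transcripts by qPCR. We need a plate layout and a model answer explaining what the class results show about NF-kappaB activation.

1. Pilot the practical before writing the answer. Daunorubicin's relatives doxorubicin and aclarubicin activate integrated p53 reporters without p53, perhaps through nucleosome loss releasing paused polymerase. Another intercalator, CBL0137, also raises p53 target transcripts largely without p53. Daunorubicin might do likewise to both NF-kappaB readouts.
2. Prepare matched cells with NF-kappaB disabled, for example by a nondegradable IkappaB-alpha. This is the essential comparison, and since even the p53 findings vary by laboratory, we need it in our own line.
3. Treat both populations for 24 hours with vehicle, closely spaced daunorubicin doses, or TNF. A TNF response confined to the unmodified cells shows that the block works.
4. Measure luciferase and both transcripts. Tabulate absolute and fold increases, because a lower baseline can inflate a ratio.
5. Base the model answer on the pilot. A response abolished by the block is NF-kappaB-dependent, while one that persists clearly above vehicle and background has an independent component.
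6. Put both populations on every class plate, so that students can make that distinction themselves.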